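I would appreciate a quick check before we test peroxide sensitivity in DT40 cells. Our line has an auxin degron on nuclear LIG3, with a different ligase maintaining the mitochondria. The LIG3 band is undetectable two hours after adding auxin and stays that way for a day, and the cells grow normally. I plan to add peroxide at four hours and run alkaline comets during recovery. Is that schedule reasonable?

Yes, it is. Blots can mislead after LIG3 gene deletion in DT40, when activity collapses by days 2 to 3 but the band lingers into apoptosis. Timing then relies on whole-cell extract plasmid joining, which chiefly measures LIG3. Reports of that lag are mixed, so compare band and activity if you ever switch to deletion.

Your band disappears while the cells are healthy, so you have no such wait. Treat at four hours, keep auxin present, include vehicle and auxin-treated untagged controls, and confirm depletion with your usual western.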